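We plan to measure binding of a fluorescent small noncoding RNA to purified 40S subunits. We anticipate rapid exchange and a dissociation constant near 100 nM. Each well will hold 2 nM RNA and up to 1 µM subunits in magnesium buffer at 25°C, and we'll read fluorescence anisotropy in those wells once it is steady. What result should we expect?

A complex that comes apart so readily makes me ask what happens between mixing and measuring. Binding is underestimated when a procedure removes released partners before they can rejoin. Proteins paired by charge can seem unrelated after gel filtration, as salt loosens them and the column draws them apart. A sucrose gradient can do likewise to a labile RNA on ribosomes, which is why that experiment can demand heavy fixation.

You, however, read the mixture where it equilibrates. Nothing is washed or fractionated, so departures are balanced by rebinding.

Provided that binding slows the dye's tumbling and your estimate is right, anisotropy should rise, pass its midpoint near 100 nM subunits, and reach about 90% of its full change at 1 µM. Go ahead with unfixed samples, subtract the usual subunit-only blanks, and fit a standard binding curve.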